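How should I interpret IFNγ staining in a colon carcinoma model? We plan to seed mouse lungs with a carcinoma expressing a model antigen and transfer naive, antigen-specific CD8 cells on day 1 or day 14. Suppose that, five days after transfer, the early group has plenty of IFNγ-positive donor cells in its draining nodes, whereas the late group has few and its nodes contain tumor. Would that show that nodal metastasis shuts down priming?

The usual approach is to compare early with late and blame metastasis, but tumor age changes along with invasion. In mice with transplanted lung melanoma, established nodules can activate CD8 cells yet yield few IFNγ producers in tumor-free nodes, while day 1 transfers respond well. Nobody is sure why. Even in melanoma, results differ between labs, so treat this as a risk to check in your carcinoma.

1. Add a transfer when nodules are established but nodes are still clear. This matters most. Try day 7, adjusting to your line's growth, and keep days 1 and 14 plus unchallenged controls.

2. Run a noninvasive line alongside if one exists, since an aggressive line can invade during the assay. It may differ in more than invasion.

3. As a starting point from melanoma, inject 4 × 10^5 tumor cells intravenously and transfer 2 × 10^6 dye-labeled T cells.

4. Stain for CD69 at 24 hours to establish antigen encounter.

5. In parallel mice, measure division and IFNγ five days after transfer. First restimulate for five hours with secretion inhibitors and dendritic cells pulsed with 1 μg/mL cognate peptide. Check IL-4, IL-5, IL-9, IL-10 and IL-17 for alternative differentiation.

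6. Screen nodes by quantitative PCR for a transcript specific to your tumor, relative to Gapdh. Set a background threshold and spike 1, 10, 100 and 1,000 tumor cells into about 10^6 node cells. A negative cannot exclude numbers below your detection limit. Confirm by three-day culture or fluorescent tumor labeling.

If nothing divides, investigate antigen supply. If day 1 also lacks IFNγ, validate the assay in immunized mice. If the intermediate group matches day 1, the defect does not apply at that stage. If it divides but makes little IFNγ in clean nodes, conclude that poor priming precedes detectable metastasis.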